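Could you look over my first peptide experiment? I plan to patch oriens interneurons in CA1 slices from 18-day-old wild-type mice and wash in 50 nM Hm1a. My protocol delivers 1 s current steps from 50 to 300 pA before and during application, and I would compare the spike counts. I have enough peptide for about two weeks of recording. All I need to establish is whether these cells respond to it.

Give each cell a synaptic input that fires it about half the time, and leave that input alone while Hm1a washes in. Expect spike probability to climb to around 0.8, even though the counts from your 1 s steps may hardly move. Hm1a takes a few millivolts off threshold, and my bet is that this rescues inputs that were just failing while doing little for a cell already firing steadily.

Hold near −60 mV in current clamp, using no more than ±50 pA and no synaptic blockers. Adjust Schaffer collateral stimulation until ten shocks at 1 Hz give four to six spikes. Also deliver 10 ms somatic pulses at rheobase, reading threshold where dV/dt reaches 10 mV/ms. Repeat both in the drug.

Monitor the fiber volley and field EPSP too. Hm1a can enlarge the latter, and if it does, I'd wonder whether some extra spikes owe something to changes upstream.

Ten shocks cannot classify one cell, so divide your two weeks between peptide and time-matched vehicle, and judge by the group changes in probability and threshold.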